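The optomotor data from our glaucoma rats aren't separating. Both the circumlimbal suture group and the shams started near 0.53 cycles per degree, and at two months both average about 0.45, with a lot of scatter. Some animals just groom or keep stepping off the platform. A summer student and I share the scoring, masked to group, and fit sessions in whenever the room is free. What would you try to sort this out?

I would first split the scores by rotation direction. Clockwise motion mainly tests the left eye and anticlockwise the right, so averaging them dilutes a unilateral deficit.

The scatter most likely comes from inattention and variable testing. Book a fixed slot early in the light phase, keep luminance constant, and habituate the rats for five to ten minutes on three days. Limit sessions to about 15 minutes, interrupt grooming with a tap or brief blank screen, and count trials only when the animal is still. Have both scorers read the same videos, then retest six rats on consecutive days. Disagreement on videos points to scoring criteria, while daily swings above roughly 0.05 cycles per degree suggest behaviour or conditions.

The sham decline may also be real, as healthy pigmented rats should stay near 0.53 and even a loose suture can cost some acuity. Test a few unoperated rats alongside them. If those score normally, check sham pressures and inspect the corneas, lenses and loops. A loop that merely lies flat can raise pressure after three to five weeks, so shams need visible gaps under the thread and weekly readings. Confirm too that pressure stayed elevated in the glaucoma group.

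If repeatable scores still overlap, acuity may be missing mild damage. Try contrast sensitivity at about 0.1 to 0.2 cycles per degree, and fall back on the scotopic threshold response or ganglion cell counts.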